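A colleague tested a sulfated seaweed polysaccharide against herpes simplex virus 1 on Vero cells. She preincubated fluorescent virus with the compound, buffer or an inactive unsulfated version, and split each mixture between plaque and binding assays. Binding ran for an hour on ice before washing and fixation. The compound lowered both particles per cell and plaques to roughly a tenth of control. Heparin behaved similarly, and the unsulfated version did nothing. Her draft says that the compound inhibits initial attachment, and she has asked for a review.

The conclusion is sound, and the assay suits it.

Binding on ice causes trouble when it shows no change and someone concludes that an inhibitor must act after attachment. Cold cells may display mainly the first tethering step, leaving an effect on firmer binding unseen. That claim needs a measurement at 37°C, with penetration scored separately. Here, however, cold binding fell sharply. She has observed a defect in the very step that the assay detects, and her claim concerns that step. A warm arm is not needed to support it.

The review can therefore follow the ordinary course.

First, confirm that the samples are comparable. Binding and plaque assays came from the same mixtures, so they shared the virus input, dose and preincubation.

Second, examine the controls. Heparin reduced binding, showing that the assay detects interference with tethering. The unsulfated material had no effect, which argues against a nonspecific consequence of adding polysaccharide.

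Third, check the counting. She should use one detection threshold for all images, subtract the background from cells without virus, and average particles per cell within each independent experiment. She should then divide the treated mean by the control mean and show the variation between experiments.

Fourth, compare that ratio with relative infection. Both are around 0.1, so the loss of binding is large enough to account for the loss of plaques, within the precision of the assays.

Fifth, match the wording to the evidence. She can write, "The compound inhibited initial attachment to Vero cells, with a comparable reduction in infection." The methods should state the temperature and binding time. She should avoid saying that later steps are unaffected, because effects can coexist and she has not measured them. Her draft makes no such claim, so it can go forward with its conclusion unchanged.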